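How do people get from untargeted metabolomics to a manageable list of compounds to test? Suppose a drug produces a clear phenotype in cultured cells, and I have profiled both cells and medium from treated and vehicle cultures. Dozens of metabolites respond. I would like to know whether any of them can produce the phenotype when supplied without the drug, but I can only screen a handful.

Prioritize by how specifically a change accompanies the phenotype. Big increases are often incidental, and a useful metabolite may decline in cells because they release it.

Get a drug with the same target or a similar structure that reaches its target but lacks the phenotype. Before buying candidates, measure your responders in cells and medium under baseline, vehicle and both drugs, sampling before the phenotype appears. Drop medium ingredients and vehicle effects, but keep both directions of change.

Apply ANOVA and Tukey's test. Your best group differs between the active drug and both controls, with the inactive drug looking like vehicle. Other between-drug differences come next, and shared changes come last.

Don't just overlap your two peak tables, because diluted exports can miss the software's cutoff. Integrate each candidate directly in the raw medium data by mass and retention time. A rise strengthens its case, while absence doesn't disqualify it.

Finally, titrate the exact leaders, watching phenotype and viability. This strategy is not widely validated, and decreases can be simple consumption, so that experiment is your real check.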